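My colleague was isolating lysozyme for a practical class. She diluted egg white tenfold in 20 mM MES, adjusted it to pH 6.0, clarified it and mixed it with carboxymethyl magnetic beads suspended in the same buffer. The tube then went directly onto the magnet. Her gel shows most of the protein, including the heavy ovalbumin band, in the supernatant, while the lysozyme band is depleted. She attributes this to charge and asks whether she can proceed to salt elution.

This pattern arises when folded proteins in water sort themselves on an ion exchanger. At pH 6.0 the beads are negative. Ovalbumin, with an isoelectric point near 4.5, is also negative and mostly stays dissolved, whereas lysozyme, with one near 11, is positive and binds.

That reasoning would mislead in an SP3 cleanup, where SDS-denatured protein meets similar beads in half or more ethanol by volume. There, capture is nearly complete even at pH 6.0, probably through aggregation, and a protein-rich supernatant would call for troubleshooting. Her tube, however, held only egg white, dilute buffer and beads. Nothing was present to unfold the proteins or force them out of solution, so her interpretation is sound.

She should continue as planned. She can wash twice with binding buffer, elute with the same buffer containing 1 M sodium chloride, and run the eluate beside the starting material. A band near 14 kDa, together with lytic activity, will confirm recovery. The abundant unbound protein is the intended result of this separation.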